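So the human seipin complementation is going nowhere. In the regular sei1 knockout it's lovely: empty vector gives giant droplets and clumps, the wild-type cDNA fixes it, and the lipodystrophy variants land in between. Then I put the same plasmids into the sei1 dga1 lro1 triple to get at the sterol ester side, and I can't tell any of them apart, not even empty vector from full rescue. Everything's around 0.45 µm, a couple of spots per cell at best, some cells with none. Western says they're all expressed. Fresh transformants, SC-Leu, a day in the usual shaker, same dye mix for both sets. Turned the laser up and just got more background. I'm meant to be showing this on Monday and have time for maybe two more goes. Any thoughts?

Assuming your usual shaker is at 30°C, I'd grow the triple at 37°C. Without triacylglycerol, cells at 30°C make so few, small droplets that even seipin loss barely shows. Warmth raises sterol ester content and droplet number, bringing out the defect. Until empty vector and wild type separate, you can't rank the variants, and more laser won't help.

1. Use the first go on empty vector and wild-type cDNA only, plus the dga1 lro1 parent with empty vector if you have it. Start precultures now, dilute to OD600 0.1, and grow for 24 hours at 37°C and 30°C. Use inositol-free SC-Leu if you can, since low inositol exaggerates droplet size in ordinary seipin mutants, and check that the cells reach stationary phase and stay viable. Empty vector should give both tiny and supersized droplets, so compare distributions rather than means. Skip oleate, which can suppress sterol esterification.
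2. While they grow, rescore your existing images for droplets per cell, percentage of cells with none, and integrated intensity per spot. These can differ when diameter doesn't. Image 100 nm beads too, to see how close you are to the resolution limit.
3. When you image the new cultures, check whether you are missing dim droplets. Stain with fresh BODIPY 493/503 at about 1 µg/ml for 15 minutes at growth temperature, wash once, and take full stacks at 0.2 to 0.3 µm steps. More spots in the 30°C set would point to detection as part of the problem.
4. If the controls separate, spend the second go on all the variants in that condition, with three transformants each and at least 100 cells per transformant, scored blind. Repeat the Western, since variants may be less stable at 37°C. If only the parent differs, human seipin may not rescue here. If nothing separates, use that go to replicate the single knockout result.

For Monday, lead with the single knockout, which already shows graded rescue. If the triple separates, show it too, noting that heat also changes membrane lipids. Otherwise, present it as an assay that doesn't yet distinguish the controls. I'd then overexpress ARE2 to increase the ester load, confirm that by TLC, and use electron microscopy if the droplets stay too small.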